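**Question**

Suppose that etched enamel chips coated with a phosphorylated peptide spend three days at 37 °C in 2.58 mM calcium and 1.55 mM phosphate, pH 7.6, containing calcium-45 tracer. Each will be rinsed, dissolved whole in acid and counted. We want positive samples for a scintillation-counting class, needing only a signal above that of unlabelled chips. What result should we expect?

**Model answer**

The plan forces rapid assembly, which often yields poorly organised material. Strongly supersaturated buffer can indeed leave disordered mineral on enamel despite a capable template, probably through spontaneous precipitation. Anyone judging the peptide's ability to guide crystals would need a slower medium, such as artificial saliva, for about six days.

For that effect to mislead, however, the answer must depend on how the mineral is arranged or what directed its growth. These chips will be dissolved, and only the presence of tracer matters. Calcium-45 in a jumbled deposit counts just as well as calcium-45 in an aligned rod.

We should expect counts above the unlabelled background. Use the buffer for three days as planned, then rinse, dissolve and count the chips alongside the unlabelled ones.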